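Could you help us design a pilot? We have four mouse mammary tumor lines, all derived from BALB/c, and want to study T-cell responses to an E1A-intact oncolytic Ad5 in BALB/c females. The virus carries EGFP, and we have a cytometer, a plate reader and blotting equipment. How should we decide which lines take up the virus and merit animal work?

Graft rejection is what people usually ask about, but your lines and hosts are matched. The harder matter is that you want to detect an early event, while the handiest measurements depend on later ones. Each additional requirement gives a true positive another way to look blank. Structural biologists meet this when they judge motor binding to microtubules by diffraction: the signal also requires regular order, so a well-bound but floppy motor seems scarce.

For you, entry is the binding, and an infection that keeps progressing is the order. Choosing by fluorescence or viability could undercount infected lines and cost you your best model.

Specifically, a mouse line can show no EGFP, hexon or killing at very high doses, yet express E1A, display more MHC I and CD80, and respond to treatment in vivo. That comes from a single melanoma line, so for mammary cells it is a possibility to test.

Let E1A decide. Give each line, and a permissive human control, 0, 10, 100 and 1,000 PFU per cell. Blot at 24 and 48 hours, with an immediately washed sample to reveal carryover. Discard a line only when the highest dose yields no E1A and the control works. For those making new E1A, stain MHC I and CD80 on all live cells at about 100 PFU per cell, then confirm efficacy in your mice.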